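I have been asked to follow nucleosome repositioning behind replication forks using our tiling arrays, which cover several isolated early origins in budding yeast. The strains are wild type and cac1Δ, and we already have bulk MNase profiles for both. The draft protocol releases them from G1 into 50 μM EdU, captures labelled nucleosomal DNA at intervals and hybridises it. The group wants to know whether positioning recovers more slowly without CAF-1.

I should replace EdU with a heavy-to-light isotope shift in both strains. A dose that wild type tolerates can trigger the checkpoint and badly obstruct S phase in cac1Δ. That happens in the flask, so arrays inherit the problem, and later harvests would still contain stressed cells.

I will grow both at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is uniformly heavy. They then need alpha factor for 90 minutes in heavy medium and, after washing, 60 minutes in light medium. I will release into light medium at 23°C, fixing about every five minutes from 33 to 60, then at 80.

After MNase digestion, I will band the purified DNA in CsCl, dialyse it and hybridise replicated heavy-light against unreplicated heavy-heavy material. Early signal should spread similarly from origins in both strains.

I must accept only about sixfold enrichment and miss the first five minutes of maturation. Evidence for the EdU sensitivity is only qualitative, but I can check it by comparing DNA content and checkpoint activation with and without label.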